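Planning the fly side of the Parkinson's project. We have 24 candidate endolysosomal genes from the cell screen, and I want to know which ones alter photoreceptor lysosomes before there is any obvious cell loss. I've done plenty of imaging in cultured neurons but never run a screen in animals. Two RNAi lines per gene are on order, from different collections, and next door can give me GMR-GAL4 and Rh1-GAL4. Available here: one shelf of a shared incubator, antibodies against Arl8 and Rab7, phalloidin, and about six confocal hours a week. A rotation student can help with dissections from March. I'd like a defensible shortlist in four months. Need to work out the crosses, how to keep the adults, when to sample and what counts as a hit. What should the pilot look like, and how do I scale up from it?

I'd pilot Rh1-GAL4, which starts late in R1 to R6 and avoids most developmental effects. Keep GMR-GAL4 for weak knockdowns.

- In month one, cross driver virgins to each collection's control, Rab7 RNAi as a positive control, and three candidates. Match eye colour, since pigment affects light damage.
- Keep one sex at 25°C on 12:12 light, flipping and rotating vials thrice weekly. Pilot about 500 and 2,100 lux at the vials, since room light reveals some lysosomal defects but may miss others. Dim or shorten exposure if rhabdomeres deteriorate.
- Stain eight flies per genotype at days 3, 7 and 14. Choose the brightness and earliest age separating your controls with seven rhabdomeres intact.
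- In months two and three, screen six lines weekly plus controls, allowing five confocal minutes per retina. Measure Arl8 puncta blind, averaging per fly.
- In month four, repeat hits from fresh crosses. Require both lines to shift concordantly beyond control variation, with rhabdomeres preserved.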